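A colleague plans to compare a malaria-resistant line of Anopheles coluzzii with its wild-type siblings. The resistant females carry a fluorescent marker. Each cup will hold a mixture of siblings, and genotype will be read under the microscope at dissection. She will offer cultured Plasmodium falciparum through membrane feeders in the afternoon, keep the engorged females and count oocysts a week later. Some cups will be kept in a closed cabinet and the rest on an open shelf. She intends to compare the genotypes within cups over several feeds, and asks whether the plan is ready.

An oocyst count comes from a female that has waited in a cup, taken an infectious meal and then rested while the parasites established themselves in her midgut. It reflects her surroundings as well as her genotype. In A. coluzzii fed P. falciparum, dark enclosure before, during and after the meal raises both the proportion infected and the oocyst load relative to standard lighting, even with feeding time matched and no detectable difference in meal size.

That spoils a comparison when the groups are housed differently. Had she planned to put wild-type cups in the cabinet and resistant cups on the shelf, housing would be confounded with genotype, and the line could seem more resistant than it is.

Here, however, both genotypes share every cup and are told apart only at dissection. Whatever light or enclosure a resistant female experiences, her wild-type cupmates experience too, at all three stages. Cabinet cups may differ from shelf cups in overall infection, but that cannot masquerade as a genotype difference within a cup. Her usual analysis is the right one, and she should proceed as follows.

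1. Fill the cups from the mixed sibling population, and label each by cup and feed.
2. Feed them from the same culture, remove unfed females and leave the siblings together until dissection.
3. Record each female's oocyst count, marker status and cup, including females with no oocysts.
4. Check that the wild-type females are infected well enough for a reduction to be visible.
5. Compare the proportion infected and the oocyst counts between genotypes within each cup, then combine those comparisons across feeds, keeping cup and feed in the analysis.

She needs no extra lighting control to interpret the genotype comparison. I would approve the plan as written.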